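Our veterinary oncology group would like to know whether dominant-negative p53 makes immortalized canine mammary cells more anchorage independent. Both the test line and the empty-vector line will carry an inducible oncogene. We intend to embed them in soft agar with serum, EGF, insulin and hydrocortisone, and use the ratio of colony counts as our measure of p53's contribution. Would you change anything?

Colony counts reflect the medium as well as the genotype. Engineered human mammary cells given constant EGF, insulin and hydrocortisone form many colonies even with p53 intact, so removing it adds little. A three-day delay separates those lines, without being proven superior in parallel. For dog cells, that is a reason to check.

Wash one batch per line and plate same-day triplicates under two schedules, with all three supplements either present throughout or added after three days. Keep 10% serum in the cell layer and induce at plating. Judge p53's contribution only after seeing both ratios.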